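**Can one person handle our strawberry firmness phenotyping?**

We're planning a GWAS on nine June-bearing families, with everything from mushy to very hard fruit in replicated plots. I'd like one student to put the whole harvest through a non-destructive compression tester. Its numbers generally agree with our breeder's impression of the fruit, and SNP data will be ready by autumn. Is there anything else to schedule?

**Best answer:** Schedule trained people to score the fruit by hand as well. In families with that spread, nine-point skin and flesh scores turn up marker associations that a compression tester misses. The two still correlate positively, so agreement with your breeder doesn't show that the machine keeps the genetic signal. Nobody knows why the gap arises, or how widely it holds across populations and machines, so test yours.

On picking day, let the student measure each ripe berry first. Then have assessors score the same berry for skin (fragile to strong) and flesh (soft to firm). Log who scored it and when, because skin scores differ among assessors even after training. Test date, assessor and block in a mixed model and take adjusted genotype means, weighted by replication.

For each trait, calculate H² = Vg/(Vg + Ve/r) from the genotypic variance, residual variance and replicate count. Once the SNPs arrive, correlate genomic predictions with held-out means over 100 random 80:20 splits. Make both hand scores your main GWAS traits unless the machine equals them on both checks.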